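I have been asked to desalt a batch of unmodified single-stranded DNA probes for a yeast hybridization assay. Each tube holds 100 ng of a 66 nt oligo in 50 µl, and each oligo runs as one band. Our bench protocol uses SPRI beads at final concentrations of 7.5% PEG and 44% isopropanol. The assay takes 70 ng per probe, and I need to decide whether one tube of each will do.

First I check the shortest strand I want against the alcohol concentration. At 44% isopropanol, most DNA under about 40 nt stays in the supernatant, but my probes are 66 nt and should bind almost completely. The bench protocol is fine as written.

I will add 101 µl of our 20% PEG bead suspension and 119 µl of isopropanol per tube, then bind, wash and elute normally. One tube should cover the 70 ng with room for handling losses, and my routine fluorometer reading will confirm it.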